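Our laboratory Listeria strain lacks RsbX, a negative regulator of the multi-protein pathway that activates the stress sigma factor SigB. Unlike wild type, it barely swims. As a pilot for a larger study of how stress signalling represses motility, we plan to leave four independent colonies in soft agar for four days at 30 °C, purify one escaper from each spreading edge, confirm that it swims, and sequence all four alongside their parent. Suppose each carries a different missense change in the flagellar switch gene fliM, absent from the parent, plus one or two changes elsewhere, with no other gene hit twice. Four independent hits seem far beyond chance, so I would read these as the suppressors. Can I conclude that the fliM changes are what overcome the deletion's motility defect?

The inference requires that the fliM changes arose independently, that selection favoured them, and that it favoured them specifically because they overcome the loss of RsbX.

Separate colonies, different alleles and a sequenced parent establish independence. With only two or three mutations per genome, four chance hits in one of roughly 3,000 genes are implausible, so selection is also well supported.

The third requirement is only assumed. Four days in soft agar select for anything that improves spreading. Changes in FliM can alter motor switching and hence progress through agar, which could benefit any swimming cell, whether or not it lacks RsbX. Moreover, excess SigB activity is expected to reduce flagellar gene expression, and an altered switch protein has no obvious way to restore that.

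The remaining mutations therefore matter. Dismissing them because no gene was hit twice assumes that a shared mechanism must involve a shared gene. Yet SigB activation depends on several proteins, and damage to rsbT, rsbU, rsbV or sigB itself could each cancel the effect of losing RsbX. Together these offer a large target for simple loss-of-function mutations. Four escapers could carry changes in four different genes and all have disabled the same pathway.

Each lineage might thus have regained swimming by losing SigB activity, then acquired a fliM change that carried it to the edge. This would produce exactly the stated pattern, and confirming that the isolates swim does not distinguish it from suppression by fliM.

The fliM changes cannot yet be called the suppressors. Check whether the other mutations fall in the SigB pathway, and rebuild the fliM alleles individually in the unevolved deletion parent. Until an allele restores swimming on its own, read them as changes selected for spreading in soft agar.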